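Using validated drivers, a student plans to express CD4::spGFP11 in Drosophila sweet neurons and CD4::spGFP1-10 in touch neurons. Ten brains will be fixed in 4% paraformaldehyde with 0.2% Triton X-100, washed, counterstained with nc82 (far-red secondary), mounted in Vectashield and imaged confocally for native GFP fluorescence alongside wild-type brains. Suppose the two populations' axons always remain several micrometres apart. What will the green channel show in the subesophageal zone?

Let's follow the two fragments from synthesis to the image. Each is made in its own neurons and carried to the membrane on CD4. Those tethers can bridge a gap of tens of nanometres, whereas our axons sit several micrometres apart, roughly a hundred times too far. With validated drivers, we have no reason to expect one cell to make both.

Could either half glow alone? GFP11 is a short peptide with no chromophore. GFP1-10 contains the chromophore-forming residues, but needs the eleventh strand to complete the barrel and mature efficiently. Any residual emission is tiny and should be lost in tissue background. Some anti-GFP antibodies recognise unpaired GFP1-10, but we are reading native fluorescence, so that route to a false signal is absent.

Next we fix with Triton present. Could detergent free the fragments and let them meet? They would have to escape crosslinking, pair despite dilution, mature and remain concentrated in the tissue through the washes. Paraformaldehyde is immobilising them at the same time, so a visible signal by that route is very unlikely. At the microscope, the far-red nc82 label is well separated from GFP, leaving ordinary autofluorescence from fixed tissue and tracheae, which our identically mounted wild-type brains will also show.

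We therefore expect only dim background in the subesophageal zone's green channel, comparable to wild type at the same settings, with no reconstituted GFP puncta or labelled axons. The nc82 channel will outline the neuropil normally.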